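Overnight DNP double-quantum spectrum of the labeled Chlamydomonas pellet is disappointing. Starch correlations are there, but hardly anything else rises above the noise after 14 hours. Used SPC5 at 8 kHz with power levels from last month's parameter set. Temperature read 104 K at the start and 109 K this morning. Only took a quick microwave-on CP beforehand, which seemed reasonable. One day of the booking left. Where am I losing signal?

My best bet is poor SPC5 efficiency from the old power levels, leaving only abundant, rigid starch visible. Spend two hours on these checks, starting with a 1D double-quantum filtered spectrum against CP with equal scans. Starch should retain roughly 20–30%.

- If it retains much less, retune cold with microwaves on and recalibrate carbon to 40 kHz, then optimize on the filtered signal. Start with about 0.5 ms each for excitation and reconversion. Use 100 kHz or more proton decoupling during SPC5 if the probe allows, since weak decoupling drains signal.

- If filtering works, compare microwaves on and off peak by peak, as starch can disguise poor enhancement elsewhere. Below about 5–10, repack with fresh 10–20 mM radical and freeze promptly, because cells reduce nitroxides. Set the recycle delay to 1.3 times the buildup time of the signals you want.

- The 5 K rise costs some enhancement and may have detuned the probe, but is unlikely to explain everything. Check the nitrogen supply and reflected power.

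Rerun only if your target peaks appear in the filtered 1D within about ten minutes. Limit indirect evolution to 3–4 ms and save in two-hour blocks. Otherwise, use the remaining time for DARR with 20–50 ms mixing, which tolerates miscalibration and gives much of the same connectivity.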